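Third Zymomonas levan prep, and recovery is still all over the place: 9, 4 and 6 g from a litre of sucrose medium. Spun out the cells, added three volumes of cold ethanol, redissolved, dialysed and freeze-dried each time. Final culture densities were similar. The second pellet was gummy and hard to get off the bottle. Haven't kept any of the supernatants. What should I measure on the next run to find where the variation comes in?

Measure levan in the cleared culture supernatant, then track it through each step. That separates production from recovery, since similar densities don't guarantee similar levansucrase activity. My first suspect is precipitation and transfer, given that the gummy pellet went with your lowest yield.

Record volumes, keep every fraction, and check these:

- At harvest, measure levan, residual sucrose and pH. If levan is already low, standardise time, pH and temperature, aiming for 25 to 30°C, since warmer cultures make less.
- Assay a water wash of the cell pellet, as levan can sediment with cells. Dilute viscous broth before spinning.
- Check the ethanol supernatant. If it holds polymer, add the ethanol slowly with stirring, leave overnight at 4°C and spin harder.
- Assay the redissolved pellet and a bottle rinse. Dissolving overnight in the same bottle avoids scraping losses.
- Compare levan before and after dialysis. A drop suggests leaks or short chains, so try 3.5 kDa tubing and keep it cold.
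- Dry some product to constant weight and assay it, since water or trapped sugar could have inflated the 9 g.

For the assay, remove small sugars on a desalting column, evaporating any ethanol first, then use phenol-sulfuric acid against fructose, multiplying by 0.9.

Work up three equal portions of the harvest separately. If their yields agree closely, look to the culture.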